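Is an animal fasting just because nobody feeds it? Frog larvae moved into clean-looking water can still produce feces, possibly from swallowed microbes, so growth credited to their yolk may partly come from meals. In any experiment, "none added" can differ from "none received".

**Exercise**

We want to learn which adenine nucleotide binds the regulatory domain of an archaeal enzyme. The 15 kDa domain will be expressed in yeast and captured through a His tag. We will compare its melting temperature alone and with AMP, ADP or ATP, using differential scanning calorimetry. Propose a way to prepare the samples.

**Solution**

The sample has lived among the substances that we mean to withhold. Anything it picked up there counts towards the baseline, leaving our addition less to change.

Yeast cytoplasm matches the pond-like surroundings of the larva, and bound nucleotide matches the unnoticed meal. The meal would exaggerate yolk's contribution, whereas the nucleotide would hide binding. Cleaner surroundings can't prevent it either, since every host makes ATP.

This is only a suspicion for our domain. Solute binding proteins, though, can defy equilibrium predictions by showing no shift with millimolar true ligand, then gaining about 10 °C from it after exhaustive dialysis. They probably leave the host occupied.

Save an aliquot, and dialyse the rest against four successive changes of buffer with strong agitation. Test both portions in matched buffer with the same three nucleotides at 1–2 mM. If nucleotide is being removed, absorbance at 260 nm should fall relative to 280 nm, and the baseline melting temperature should drop. Accept no negative result from unstripped protein.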